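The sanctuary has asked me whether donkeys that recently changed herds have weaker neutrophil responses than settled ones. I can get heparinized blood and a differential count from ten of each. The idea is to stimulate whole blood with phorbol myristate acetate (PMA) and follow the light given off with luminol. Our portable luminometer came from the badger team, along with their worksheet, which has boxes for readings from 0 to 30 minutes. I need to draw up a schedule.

The recording length matters most, and I can't take it from that worksheet. Badger blood peaks at about 10–15 minutes, but horse blood with about 0.9 µM PMA at 37.5 °C peaks around 50–60. If donkeys resemble horses, half an hour would show only the climb, and I would mistake slow responders for weak ones.

I'll therefore read every 5 minutes for at least 90 minutes. The horse timing rests on little evidence and may partly reflect assay conditions, so I'll try a few donkeys first. Their curves must turn downward. If a maximum sits among the final readings, I'll go longer.

Within 30 minutes of each draw, I'll mix 10 µl of blood with 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA. A second tube gets buffer in place of PMA, and both stay dark at 37.5 °C.

Afterwards, I'll divide the readings by neutrophil count, since more cells give more light, and compare whole curves in a mixed model with a random intercept per donkey and autoregressive errors.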